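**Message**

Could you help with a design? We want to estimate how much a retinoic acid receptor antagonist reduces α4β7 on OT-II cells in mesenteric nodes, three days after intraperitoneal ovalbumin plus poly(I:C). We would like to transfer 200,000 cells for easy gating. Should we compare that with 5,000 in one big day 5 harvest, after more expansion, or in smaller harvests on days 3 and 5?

**Reply**

Your first design leaves the opening phase unobserved, although that is the phase you care about. Lagging groups can catch up and leading ones fall back, so late comparisons tend to shrink early effects. Yeast researchers see this when probing silenced DNA with an inducible polymerase: protection is strong at two hours and mostly lost with long exposure, possibly through repeated brief openings.

For you, the big harvest would make the doses look equivalent. You would then measure the antagonist against an inflated baseline without knowing it.

One expects competition for priming to reduce α4β7, yet 50,000–200,000 cells increase the day 3 positive fraction relative to 5,000. We don't know why. The fractions converge by day 5, and neither CXCR5+ frequency nor relative egress shifts detectably to warn you.

Take both harvests, add a 50,000-cell group, and calculate each day's excess over the 5,000-cell percentage. Then test the antagonist at the smallest dose that you can gate reliably.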